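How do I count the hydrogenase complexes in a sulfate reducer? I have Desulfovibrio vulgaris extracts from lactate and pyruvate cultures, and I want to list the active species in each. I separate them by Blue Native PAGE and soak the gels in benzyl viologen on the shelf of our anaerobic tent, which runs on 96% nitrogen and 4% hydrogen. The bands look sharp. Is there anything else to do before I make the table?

Repeat the stain in a closed vessel under pure hydrogen first. Sharp bands tell you nothing about forms that failed to develop. Multiply 0.8 mM by the H2 pressure in atmospheres and you get about 30 µM dissolved in your tent, against 800 µM under the pure gas. Some complexes cope with that scarcity while others may show nothing, even if they would otherwise stain strongly.

Load equal protein on chilled, oxygen-free gels, adding a deletion control if available. While still in the tent, close one gel in a gas-tight container with anoxic buffer and 1 mM benzyl viologen. Purge it with 100% H2 at a properly vented station and maintain that atmosphere. Take pictures without letting air in until the band count stops rising. Make your table from this gel, and identify the bands by mass spectrometry.

Develop a twin in tent gas with the same load, dye and duration. That tests whether your enzymes are affected, which is worth knowing because the evidence comes from a single cyanobacterial hydrogenase.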